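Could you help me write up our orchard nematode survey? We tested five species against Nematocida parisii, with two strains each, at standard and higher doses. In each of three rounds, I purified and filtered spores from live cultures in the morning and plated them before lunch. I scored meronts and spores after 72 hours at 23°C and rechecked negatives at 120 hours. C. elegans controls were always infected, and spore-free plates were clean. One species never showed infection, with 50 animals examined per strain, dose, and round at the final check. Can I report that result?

A hasty write-up would call that species immune, which is more than any set of zero counts can show. You can, however, report it as a sound negative under your conditions.

The first thing I check in such a survey is what happened to the spores between purification and plating. Storage at −80°C may remove their ability to infect a marginal host while a permissive control still becomes infected. The evidence for that is slim, but it justifies repeating negatives obtained with frozen stock. Your spores went from live cultures to the test plates in one morning in every round, so the concern does not apply. You need no repeat and no storage comparison.

Go ahead with the ordinary analysis.

1. Tabulate infected and total animals by species, strain, dose, round, and scoring time.
2. State that the permissive control was infected and the spore-free plates were clean in all three rounds.
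3. List the four species that showed infection as susceptible, giving their infected fractions and the parasite stages you saw.
4. For the fifth, calculate the approximate 95% upper bound on the infected fraction as 3/n. With 50 animals, that is about 6% for each strain, dose, and round. Each bound belongs to the inoculum those animals received, so keep the two doses separate.
5. In the methods, give the spore doses, the temperature, and the time from purification to plating, and say that the spores were never frozen.

For the results, you could write: "No infection was detected in either strain at either dose through 120 hours at 23°C, using three independent spore preparations plated on the day of purification." That leaves room for other strains or conditions to behave differently, and your existing data fully support it.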